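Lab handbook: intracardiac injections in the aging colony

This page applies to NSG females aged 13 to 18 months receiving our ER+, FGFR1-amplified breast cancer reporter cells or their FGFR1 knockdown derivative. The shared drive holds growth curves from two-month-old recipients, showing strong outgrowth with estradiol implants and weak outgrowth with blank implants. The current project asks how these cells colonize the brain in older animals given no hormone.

1. Plan care for widespread cancer in every aged mouse. Old hosts can support metastases in the body and brain without estradiol, even when ovariectomized. The blank-implant curves will understate this, because hormone dependence is partly a property of the recipient.

2. Get systemic humane endpoints approved before injection, and book several months of separate head and body imaging. Brain disease develops more slowly than in young mice on estradiol, so extracranial burden may decide when an animal must be euthanized.

3. Run a small aged pilot for each line, including any drug you intend to give. Our expectations come from sparse evidence, some lines form no brain lesions even in old mice, and toxicity can shorten the experiment.

4. Include aged mice with and without ovaries, plus young ovariectomized mice with active or blank implants. This distinguishes the contribution of age from that of ovarian or supplied estrogen.

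5. Calculate group size as N = k/(s × p), rounding up, for k affected survivors, survival s and incidence p among survivors. Use age-matched rates, because around a third of old mice may die of unrelated causes. Starting from s = 0.65 and p = 0.8, a target of eight needs 16 mice. That meets the target only on average, so increase N until the binomial chance of at least eight reaches 90% if a shortfall would spoil the study.

6. Compare knockdown and control cells in every host, scoring both regions. Losing FGFR1 may affect only the brain in young supplemented animals while also reducing or delaying body disease in old ones.

7. Verify that light output increases over successive scans and exceeds that of an uninjected mouse. Have a blinded colleague count parenchymal lesions in spaced brain sections, and inspect excised organs. Live imaging alone cannot assign a signal to a tissue.

8. Report the result as "growth without supplementation." Other tissues still make estrogen after ovariectomy, and nobody yet knows why aging allows the extracranial growth.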